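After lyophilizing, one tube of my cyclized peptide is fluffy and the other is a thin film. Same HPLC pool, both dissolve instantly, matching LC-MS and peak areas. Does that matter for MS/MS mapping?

No, both tubes should be fine for MS/MS mapping. They came from the same pool, dissolve readily and give matching LC-MS profiles and peak areas, so you have already done the checks that matter.

The difference usually comes from how each tube froze and dried. A sample that stays frozen leaves a fluffy solid, while one that softens or briefly melts collapses into a film. That happens easily with HPLC fractions containing acetonitrile, and it has no bearing on fragmentation once the peptide is dissolved.

Use either tube, with your usual method or these starting conditions:

- Dilute to about 1 to 5 µM in 0.1% formic acid, with 30 to 50% acetonitrile for infusion or your starting mobile phase for LC-MS/MS.
- Select a doubly or triply charged precursor if available, and try several collision energies. Sparse fragmentation within a ring is expected and helps locate it.
- Freeze the remainder in small aliquots in low-binding tubes, since it will keep less well in solution.

If you'd like fluffy material next time for easier weighing, dilute the pool with water to below about 15% acetonitrile and freeze it thoroughly before applying vacuum.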